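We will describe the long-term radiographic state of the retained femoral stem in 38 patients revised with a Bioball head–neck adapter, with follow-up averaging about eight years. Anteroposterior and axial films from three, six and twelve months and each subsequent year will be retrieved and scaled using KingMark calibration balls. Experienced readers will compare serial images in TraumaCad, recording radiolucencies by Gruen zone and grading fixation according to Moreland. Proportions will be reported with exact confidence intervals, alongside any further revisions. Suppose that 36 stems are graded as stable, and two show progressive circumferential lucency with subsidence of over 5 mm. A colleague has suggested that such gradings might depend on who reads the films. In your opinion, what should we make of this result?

Let's follow a stem from patient to percentage. First it has to reach our films, and here it could drop out: a stem revised elsewhere, or in someone who stopped attending, may leave only reassuring early images. With all 38 graded, we need the date of each last film, and any stem revised for loosening must stay counted as a failure.

Next, the stem becomes a shadow. Rotation can hide a thin lucency, and scaling can shift a measurement by roughly a millimetre or two. But we have calibration, two views and years of serial images, so progressive migration is unlikely to be invented or missed.

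Then the shadow becomes a grade, which is our colleague's concern. Readers do disagree over faint lines in single Gruen zones, or bony versus stable fibrous fixation. Those disagreements mostly move stems within the stable group. To change our count, someone would have to overlook progressive loosening, or imagine both circumferential lucency and over 5 mm of subsidence. Experienced readers are unlikely to do either.

So we take the result as it stands: 36 of 38 retained stems, or 94.7% (exact 95% interval about 82% to 99%), were radiographically stable at a mean of eight years, and two were loose. That supports durable fixation in most stems selected for retention.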